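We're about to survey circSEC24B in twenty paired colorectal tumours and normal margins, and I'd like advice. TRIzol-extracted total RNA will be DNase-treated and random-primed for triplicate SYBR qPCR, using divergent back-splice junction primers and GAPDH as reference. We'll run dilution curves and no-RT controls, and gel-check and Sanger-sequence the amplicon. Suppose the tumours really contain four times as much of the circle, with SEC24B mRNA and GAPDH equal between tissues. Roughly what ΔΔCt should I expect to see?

Random priming copies circular RNA, and divergent primers amplify across its back-splice junction without amplifying ordinary SEC24B mRNA. At near-100% efficiency, four times as much template crosses threshold two cycles earlier, and equal GAPDH leaves that difference intact.

Template switching during reverse transcription, or a rearranged linear transcript, could produce the same junction, even by Sanger sequencing. However, background arising from the linear message should be similar in both tissues, so it could only compress the difference, and it would have to be abundant to matter. Even at a tenth of the normal tissue's circle signal, the ratio would be 4.1/1.1, or about 3.7, which is still 1.9 cycles. Such products are usually rare, and nothing here suggests that they rival the real circle.

Expect a ΔΔCt of about −2, calculated as tumour minus matched normal, with individual pairs scattered around it. That corresponds to fourfold higher circSEC24B in the tumours.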